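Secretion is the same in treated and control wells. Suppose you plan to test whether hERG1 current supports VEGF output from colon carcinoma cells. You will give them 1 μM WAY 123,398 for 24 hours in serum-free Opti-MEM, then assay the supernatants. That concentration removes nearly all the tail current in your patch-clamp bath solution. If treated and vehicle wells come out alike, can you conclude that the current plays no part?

No, because the current may have been largely unblocked. WAY at 1 μM blocks about 90% in saline, but far less after only 15 minutes in Opti-MEM at 37°C. This happens without serum, and the cause is unknown. The loss is known from hERG1 recordings in HEK cells, so measure it with medium from your own cultures.

1. Take 1 μM and a higher dose. A reasonable choice is 40 μM, which still blocks strongly after a day in medium with cells, although it is not a known minimum.
2. Make three preparations of each: fresh in saline, held in assay medium for 15 minutes at 37°C, and kept in medium on your cells for 24 hours.
3. Apply each to voltage-clamped cells expressing hERG1. Hold at 0 mV for 10 seconds, then measure the tail at −120 mV.
4. Calculate percentage block as 100 × (1 − tail with drug / tail without drug). For the medium samples, take the baseline in drug-free medium, so that the medium's own effect on current is not counted as a change in block.
5. If 1 μM loses block, run the secretion assay over a series reaching a dose that stays effective. See whether VEGF falls as block rises.
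6. Check specificity, since high concentrations of hERG blockers also inhibit EAG channels. Treat a line that has those relatives but lacks hERG1, including at your top dose. Also try a second blocker, count cells, and assay another secreted product to detect general suppression.

Keep 1 μM only if it holds its block in your incubated medium. Otherwise use a dose that does, with the controls above, and record unchanged VEGF as inconclusive until strong block is confirmed.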